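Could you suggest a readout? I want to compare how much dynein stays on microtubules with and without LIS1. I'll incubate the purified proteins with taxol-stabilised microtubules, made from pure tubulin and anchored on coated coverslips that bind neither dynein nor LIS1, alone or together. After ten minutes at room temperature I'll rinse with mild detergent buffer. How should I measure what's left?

You will be treating whatever survives a rinse as bound to one thing. That gives too high an answer if another retained structure also holds the protein, and a control won't correct it if that share changes with treatment.

Detergent-extracted cells suffer from exactly this. Nocodazole removes most of their microtubules, yet residual dynein and LIS1 increase, probably by moving to the nuclear envelope. But the protein needs somewhere else to stay. Your mixture contains no cellular structures, and your coating doesn't hold it, which leaves only the microtubules.

An ordinary bulk measurement will therefore do. Rinse every coverslip for the same time, elute in equal volumes of SDS sample buffer, and blot for dynein and tubulin within the linear range. Compare dynein per unit of tubulin with and without LIS1.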